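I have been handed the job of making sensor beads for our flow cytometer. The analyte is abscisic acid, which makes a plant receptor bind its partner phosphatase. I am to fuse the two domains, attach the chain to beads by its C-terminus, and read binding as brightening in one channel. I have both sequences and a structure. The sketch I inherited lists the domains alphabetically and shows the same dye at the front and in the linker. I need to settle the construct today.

Beads do not change the need for contact between dye and tryptophan. I will count each domain's tryptophans, check their exposure, and put the richer domain directly after one N-terminal dye and a short flexible spacer. I will delete the linker dye. Two labels help some antibody sensors, but here they might quench each other with or without hormone, and quenching that binding cannot release gives me no signal. The evidence for this layout is narrow, so I will check both orders by comparing bead brightness with and without saturating hormone.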